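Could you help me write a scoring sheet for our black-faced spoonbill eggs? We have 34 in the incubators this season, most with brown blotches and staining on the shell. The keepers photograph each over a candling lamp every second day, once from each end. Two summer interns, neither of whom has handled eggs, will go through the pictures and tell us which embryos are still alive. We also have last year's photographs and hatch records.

Build the sheet around the air cell, the bright space in the blunt-end picture. Have the interns mark ALIVE when its border is sharp and smooth, NOT ALIVE when it is blurred or only a vague cavity shows, and UNREADABLE when the picture is poor. That border blurs as dead contents break down. Print "Missing vessels do not mean death" at the top, because blotches can hide vessels and blood rings, and the poultry rule would condemn living embryos.

For doubtful eggs, a uniformly dark, distinctly edged shadow at the pointed end supports life. Size alone misleads, since decomposed yolk also casts a large shadow.

Use last year's hatched eggs to make age-matched references and find when the border becomes dependable. Earlier blurring is inconclusive. Infertile eggs also look blurred, but never developed a growing, distinct shadow.

The evidence comes from crested ibis, and the border is untested as a sole criterion. Test both interns blind on other known eggs, checking living and dead cases separately. Have an experienced keeper candle any egg again before discarding it.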